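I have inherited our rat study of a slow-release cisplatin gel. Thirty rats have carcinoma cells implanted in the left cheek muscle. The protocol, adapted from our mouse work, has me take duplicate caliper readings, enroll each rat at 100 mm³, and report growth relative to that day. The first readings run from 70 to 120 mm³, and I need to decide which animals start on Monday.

What is actually between the caliper jaws? A small tumor is buried in muscle, so I am measuring both. In a mouse cheek, 100 mm³ can mean almost no tumor. A second reading, even blinded, includes the same muscle. I could enroll tumor-free animals and then divide every later volume by normal tissue.

I will get CT baselines before assigning anyone. Tumor and muscle look alike on CT, so the software must straighten the head using teeth and bone, register it to its mirror image, subtract the healthy side, and sum the filtered excess, correcting for warped voxel sizes. I will enroll above the detection floor and randomize within blocks of imaged volume. Ratios need two scans, with the first well above rescan error.

The mouse evidence is narrow and its numbers may not fit rats, so I will measure tumor-free cheeks blind with both tools and rescan a few repositioned animals.

If I cannot book the scanner, I will randomize on one fixed day after implantation, compare later absolute volumes, and drop relative growth.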